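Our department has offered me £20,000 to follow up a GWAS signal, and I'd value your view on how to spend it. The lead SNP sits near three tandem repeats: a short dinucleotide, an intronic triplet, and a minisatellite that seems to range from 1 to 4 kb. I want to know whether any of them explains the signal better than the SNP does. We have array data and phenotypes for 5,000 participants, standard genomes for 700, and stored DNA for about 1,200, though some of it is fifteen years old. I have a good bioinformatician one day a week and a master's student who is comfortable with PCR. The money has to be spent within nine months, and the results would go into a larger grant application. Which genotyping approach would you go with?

I'd sequence barcoded nanopore amplicons in a reference subset and impute into all 5,000, since short reads can't span the minisatellite.

- First, call both short repeats in the 700 genomes with HipSTR or ExpansionHunter (about £1,000). Check these against the amplicons, since longer triplet alleles can be miscalled, particularly within an Alu.
- Have the student pilot long-range PCR on 48 samples, including old DNA, checking for long-allele dropout (£2,000).
- Sequence all three loci in about 500 participants, favouring those with genomes (£10,000). Nanopore counts can be biased, so use one basecalling model and check some short-repeat sizes by capillary.
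- Impute with Beagle, check accuracy in held-out samples, and test each repeat conditional on the SNP and vice versa.

Keep £7,000 for directly typing the rest of the 1,200 if imputation is poor, using gel sizing if minisatellite length is enough. Check correlations early, because 5,000 people may not separate a repeat from a SNP that tags it almost perfectly.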